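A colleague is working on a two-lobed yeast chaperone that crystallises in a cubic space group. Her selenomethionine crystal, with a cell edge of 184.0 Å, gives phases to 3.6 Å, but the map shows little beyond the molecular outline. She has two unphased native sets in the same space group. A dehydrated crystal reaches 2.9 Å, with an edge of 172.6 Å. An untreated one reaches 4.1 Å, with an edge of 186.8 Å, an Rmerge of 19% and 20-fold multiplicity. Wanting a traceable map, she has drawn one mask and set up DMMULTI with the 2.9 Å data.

She should start with the 4.1 Å crystal. Averaging needs matching density inside the mask and a nearly correct operator. The dehydrated cell is about 6% shorter and has lost about 17% of its volume, which can twist lobes relative to each other. No single rigid operator corrects that. The untreated cell differs by only 1.5%, which can still supply phase information. Its Rmerge reflects high multiplicity: Rpim ≈ 19%/√(20 − 1), or about 4.4%. She should also check its outer-shell I/σ.

After density modification, she should mask tentative helices, index both sets consistently, and average using only the partner's amplitudes and sigmas, refining from a near-identity operator. She can then cut out each lobe's improved density and use it as a separate molecular-replacement model against the 2.9 Å data. If the placed lobes adjoin and both become interpretable with the combined phases, she can build and confirm with Rfree.

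This order rests on limited experience, so the percentages are not thresholds. Comparing helix connectivity after averaging with each partner will test it.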